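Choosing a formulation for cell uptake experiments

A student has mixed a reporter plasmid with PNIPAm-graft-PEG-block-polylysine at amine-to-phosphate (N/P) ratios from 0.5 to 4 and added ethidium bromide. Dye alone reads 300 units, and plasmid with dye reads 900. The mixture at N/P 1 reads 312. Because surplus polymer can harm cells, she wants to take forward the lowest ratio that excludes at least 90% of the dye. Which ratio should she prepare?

The choice depends on a background she has not yet measured. Subtracting dye alone suggests that N/P 1 leaves only 2% of the signal. However, copolymers of this kind can quench ethidium by about a quarter without any DNA. If that happens here, the background is 225 and the remaining signal is 100 × (312 − 225)/600, or 14.5%. Exclusion is therefore provisionally between about 85% and 98%, and the formulation could pass or fail.

She should repeat the titration as follows.

1. Pair every ratio with a DNA-free blank containing the same concentrations of polymer and dye. Match the buffer, incubation and any heating.
2. On one plate, read dye alone (B), plasmid with dye (D), each polyplex (S) and its blank (P).
3. Find the quenched fraction, q = 1 − P/B, at each concentration. Dye alone is an adequate blank only if q is zero within error throughout.
4. Calculate relative fluorescence as 100 × (S − P)/(D − B). The denominator retains B because the plasmid reference contains no polymer.
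5. Check that the corrected curve reaches a plateau, and select the lowest ratio giving 10% or less.
6. Confirm binding at that ratio by gel retardation.

The first step matters most. Extra replicates cannot replace it, since they would all share the same oversubtraction. Nor can she simply assume 25% quenching, because that estimate is preliminary and may not hold at her concentrations or in her buffer. Even if she finds quenching, a somewhat higher ratio may well meet her target.

The corrected value is still approximate, as bound polymer may quench differently from free polymer, and intercalated dye may also be dimmed. She should report it as relative dye accessibility. If the uptake work requires compact particles, she must assess that separately by light scattering.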